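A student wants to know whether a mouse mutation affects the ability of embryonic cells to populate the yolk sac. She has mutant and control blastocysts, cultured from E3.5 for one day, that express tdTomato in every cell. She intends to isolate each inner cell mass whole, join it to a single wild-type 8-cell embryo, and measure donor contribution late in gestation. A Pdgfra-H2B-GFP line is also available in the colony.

**1. Which part of the donor should meet the host, and why?**

The primitive endoderm should meet the blastomeres, leaving the epiblast pointing away. This lets the host enclose a donor that can no longer make trophectoderm. In the reverse arrangement, endoderm persists on the outside and the embryo fails before term. She could mistake such losses for an effect of the mutation.

**2. How can she achieve that arrangement?**

She should cross in Pdgfra-H2B-GFP, because tdTomato cannot distinguish the faces and judging by shape alone is untested. After confirming that mutants form a visible endoderm layer, she places both partners apart in M2 with 300 µg/ml phytohaemagglutinin. She turns the green side to the host under fluorescence, makes contact, rinses, and verifies the position in KSOM.

**3. Would normal implantation numbers show that assembly had worked?**

They would not, because reversed pairs also cavitate and implant. She should reject embryos with exposed green endoderm and stain a trial batch at 48 hours, looking for a complete CDX2-positive shell around the donor cells.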